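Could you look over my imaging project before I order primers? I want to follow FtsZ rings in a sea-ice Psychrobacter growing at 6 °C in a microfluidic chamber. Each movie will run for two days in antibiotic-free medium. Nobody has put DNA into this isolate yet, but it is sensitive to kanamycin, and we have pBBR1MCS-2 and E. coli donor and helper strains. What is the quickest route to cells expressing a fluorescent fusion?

Hold the primer order and request a shuttle carrying a native Psychrobacter replicon. I suggest pPS-BR, which can be delivered by triparental mating. Your pBBR1MCS-2 may enter the cells and never be copied, and adjusting mating times or donor ratios cannot repair that. Experience varies between labs, and the plain vector does work in at least one strain, so let your isolate decide.

First, mate in the empty shuttle and empty pBBR1MCS-2 side by side, and count transconjugants per recipient. If only the shuttle gives colonies, replication is the likely obstacle. If both plates are bare, confirm transfer into a host known to accept these vectors before looking at selection, restriction or another replicon.

Next, restreak some transconjugants and extract the plasmid to confirm that it is intact. Grow them for two days at 6 °C without antibiotic, plate nonselectively, and score the proportion of colonies that remain resistant. Design the fusion around whichever backbone holds up.

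If you cannot get a shuttle, insert a Psychrobacter plasmid's replication gene, promoter and origin into your vector, leaving its existing functions intact.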